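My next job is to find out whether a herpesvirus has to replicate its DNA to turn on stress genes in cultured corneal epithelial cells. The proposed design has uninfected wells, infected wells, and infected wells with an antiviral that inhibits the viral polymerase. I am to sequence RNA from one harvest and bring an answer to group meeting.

Stopping a herpesvirus polymerase can cut viral RNA too. In fibroblasts, these drugs erase HSV-1's tRNA induction, yet a nonreplicating ICP4 mutant keeps it. My stress genes could fool me similarly.

I'll add spike-ins, genome qPCR, a later harvest and, if we have one, a comparable regulatory mutant. If induction survives any confirmed block, replication isn't essential. If it vanishes with viral expression intact, dependence becomes more credible. If both fall, I'll report drug sensitivity and seek a different nonreplicating infection with matched viral RNA before claiming more.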